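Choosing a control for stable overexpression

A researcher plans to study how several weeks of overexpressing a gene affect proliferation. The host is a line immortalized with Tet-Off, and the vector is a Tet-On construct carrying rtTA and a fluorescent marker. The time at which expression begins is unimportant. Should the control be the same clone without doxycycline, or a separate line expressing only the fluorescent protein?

Untreated cells cannot be assumed to be off. In a granulosa line immortalized this way, Tet-On clones can express without added doxycycline, probably through leftover tTA activator, so similar hosts are at risk.

Before selecting clones, pilot the vector with and without doxycycline and examine the unnormalized baseline. If it is low and induction is strong, use untreated controls, verifying each clone. If it is high, treat the vector as constitutive, confirm expression, and choose the fluorescent-protein-only line, made under the same selection.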